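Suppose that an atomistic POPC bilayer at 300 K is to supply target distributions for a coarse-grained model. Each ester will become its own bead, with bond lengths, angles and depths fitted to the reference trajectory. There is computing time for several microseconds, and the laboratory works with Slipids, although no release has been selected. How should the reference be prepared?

Sampling is the customary worry, but microseconds are ample for local distributions in a fluid bilayer of one lipid. More consequential is that the targets lie at a junction, beside a segment that was refitted between releases. Accuracy gained on one side of a junction may be paid for on the other, and an average over the molecule conceals the exchange.

A modeler choosing by headgroup and glycerol accuracy would pick the 2020 update. Any distortion of the adjoining esters would then be fitted faithfully into the beads, making two sites that should differ in depth look alike in every later simulation.

For POPC, that distortion is present, probably through altered backbone conformations. The update brings the esters level, gives about four times the sn-1 order error, and introduces false splitting near the top of that chain, while leaving the area per lipid alone. The original is the better starting point, although the evidence is narrow enough to warrant a check.

Simulate both releases with the two cutoffs at 1.4 nm. Calculate order parameters for individual hydrogens, compare each chain with NMR, and count a gap above 0.02 at C2 or C3 as splitting. Next, obtain each ester's mean distance from the midplane. Fit the beads to the release with better upper-chain order and with sn-1 deeper beyond the block-averaged uncertainty, as the lipid's structure suggests it should be.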